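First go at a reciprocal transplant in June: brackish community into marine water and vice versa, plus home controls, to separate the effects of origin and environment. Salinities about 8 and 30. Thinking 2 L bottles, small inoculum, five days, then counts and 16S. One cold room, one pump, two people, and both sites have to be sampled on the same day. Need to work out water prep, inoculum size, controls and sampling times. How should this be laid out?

I'd run two origins by two waters in triplicate, plus two uninoculated blanks per water, making 16 bottles. Water prep matters most: roughly a tenth of coastal prokaryotes can pass a 0.2 µm filter, enough for residents to outnumber a 5% inoculum and make origin look unimportant. Passage varies with membrane and water, so rehearse the filtration and count both filtrates, including small, dim cells.

1. Beforehand, acid-wash, rinse and label everything. Set the cold room to a temperature between those of the two sites, and incubate in the dark.

2. Collect about 25 L per site, together if the sites are close or one site each if not. Record salinity and temperature, and keep the water shaded.

3. Prepare the inocula first, passing 2 L per site through GF/C or 0.8 µm filters to remove most grazers. Then filter 18 L per site through prerinsed 0.2 and 0.1 µm capsules in series, ideally one pair for each water. This will be your bottleneck. Avoid autoclaving, which alters the organic matter.

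4. Fill each bottle with 1,620 mL of destination water, 90 mL of inoculum and 90 mL of filtrate from the site the inoculum didn't come from. This gives home and away bottles identical water, at salinities of about 9 and 29. Blanks get filtrate in place of inoculum. Aim for inoculum cells to outnumber carryover tenfold, and refilter or raise both 90 mL additions if the rehearsal falls short. If setup runs late, hold the water overnight and start all bottles together.

5. At time zero, filter triplicate 500 mL samples of each source water and at least 500 mL of each inoculum for 16S. Include an unused filter as an extraction blank, and freeze nutrient and DOC samples.

6. Fix 2 mL from every bottle for counts at setup and daily, adding 12 and 36 hours if you can, since transplants may dip before growing. On day five, filter 1 L per bottle in random order and freeze at -80 °C.

Some cells pass even 0.1 µm, so sequence the blanks to see which residents grew. Test origin, water and their interaction, remembering that the waters differ in more than salinity. To isolate salinity, add three bottles of the brackish community in brackish water raised to 29 with sea salts.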